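Finding little apolipoprotein F on the cholesterol-carrying LDL particles of archived plasma, a hasty reader would conclude that the donors had little there. In fact, the protein detaches over months, even at −80 °C. A cold sample can keep changing, so its measured state partly reflects the wait.

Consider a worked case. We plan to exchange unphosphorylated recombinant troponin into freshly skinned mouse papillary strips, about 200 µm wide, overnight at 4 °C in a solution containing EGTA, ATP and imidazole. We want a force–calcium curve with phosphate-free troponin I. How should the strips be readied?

The night in the refrigerator corresponds to the months in the freezer, and unphosphorylated troponin to the form that dwindles. The mechanism differs, however. Rat trabeculae can emerge from such an exchange with about 0.9 mol phosphate per mol troponin I, probably because retained kinases modify the incoming protein. If mouse strips do likewise, the curve will understate calcium sensitivity.

The plasma analyst can add the detached protein back arithmetically, but a force curve needs the intended state physically restored. Check exchanged strips by Phos-tag blot. If they are phosphorylated, wash out ATP after exchange and apply lambda phosphatase, 3,000 units/mL, for one hour at room temperature in EGTA-free rigor buffer with 1 mM MnCl₂. Aim below 0.1 mol/mol, wash in relaxing solution, and measure promptly.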